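Read hastily, an activity above 100% says that indomethacin stimulates the enzyme it should inhibit. But when a slow reaction is followed through the fading fluorescence of its cofactor, NADPH, the drug also dims that fluorescence, and blank subtraction can give absurd rates. The way out is to measure the product by mass spectrometry.

What I take from this is that a treatment can act on the means of observation, and its effect then gets credited to the thing observed.

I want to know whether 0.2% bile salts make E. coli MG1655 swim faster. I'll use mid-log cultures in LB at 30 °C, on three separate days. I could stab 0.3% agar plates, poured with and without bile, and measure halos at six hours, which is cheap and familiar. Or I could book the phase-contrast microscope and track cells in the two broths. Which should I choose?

Swimming is my enzyme activity, and passage through the gel is my fluorescence. Bile reaches both. It can soften 0.3% agar at just 0.1%, and a weaker gel probably resists swimmers less, so I could announce faster cells when only the plate had changed. The evidence is qualitative, and offers no correction factor.

Unlike the enzymologist, I could treat first and measure afterwards, washing bile-grown cells and stabbing identical bile-free plates. That removes the gel difference, but the cells may recover, so equal halos would settle nothing.

I'll book the microscope, which keeps the exposure and dispenses with agar. I'll grow and film cells in broth with or without 0.2% bile, then compare the fraction moving and their speed, taken as path length divided by time.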